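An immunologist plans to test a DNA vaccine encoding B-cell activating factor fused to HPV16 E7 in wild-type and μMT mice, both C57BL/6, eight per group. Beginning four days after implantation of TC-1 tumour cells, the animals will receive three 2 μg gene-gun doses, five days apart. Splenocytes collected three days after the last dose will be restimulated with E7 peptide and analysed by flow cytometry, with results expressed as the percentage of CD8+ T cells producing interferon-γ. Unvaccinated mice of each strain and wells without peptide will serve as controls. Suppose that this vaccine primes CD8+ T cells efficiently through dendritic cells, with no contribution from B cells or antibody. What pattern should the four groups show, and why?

I first want to know what separates these strains besides a B-cell contribution to priming. Could the μMT mutation also remove CD8+ T cells? It disrupts the membrane form of the IgM heavy chain, which T cells don't need for development. The spleens are small and less well organised, so absolute T-cell numbers can be lower, but a functional CD8+ population remains. Because the readout is a percentage of CD8+ cells, a general reduction largely cancels. To mislead, the mutation would have to impair E7-specific expansion disproportionately. That seems unlikely to be a large effect with efficient dendritic-cell priming in skin-draining lymph nodes.

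Does the cancellation also hold in the restimulation well? Equal numbers of splenocytes will contain more T cells and no B cells in the μMT samples, and the no-peptide wells won't reveal a difference in presentation. However, the usual short E7 peptide loads directly onto H-2Db, which the remaining cells, including T cells, express. At ordinary saturating concentrations, presentation shouldn't be limiting.

I also wonder about the tumours, since B-cell deficiency can alter tumour immunity and TC-1 cells themselves supply E7. To obscure the result, they would have to prime a response approaching that of the vaccine. TC-1 alone generally primes weakly, and the unvaccinated mice of each strain measure that contribution.

I therefore expect both vaccinated groups to show a clear, broadly similar rise in the percentage of CD8+ T cells producing interferon-γ, with both unvaccinated groups near background and little signal without peptide. Dendritic cells can present E7 and prime CD8+ cells in either strain, so removing B cells removes nothing this vaccine requires. The total number of responding cells per spleen may be lower in μMT mice without contradicting that conclusion.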